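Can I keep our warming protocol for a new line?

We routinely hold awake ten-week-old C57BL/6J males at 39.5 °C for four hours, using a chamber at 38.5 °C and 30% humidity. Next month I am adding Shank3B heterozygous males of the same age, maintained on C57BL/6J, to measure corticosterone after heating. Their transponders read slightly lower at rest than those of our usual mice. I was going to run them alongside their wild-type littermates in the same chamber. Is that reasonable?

Yes, use 38.5 °C for both genotypes.

An inherited setting becomes dangerous when you move to a strain that settles much further above the surrounding air. C58/J, for example, needs a chamber about 5 °C cooler than C57BL/6J to reach the same body temperature. With an unfamiliar strain you would therefore begin several degrees low and work upward.

Your animals are on the background for which your protocol was established, and Shank3B heterozygotes on B6 take the same setting as ordinary B6. You have also kept the chamber, humidity, sex and age the same. The slightly lower resting readings are no reason to add heat, because resting temperature does not predict where a warmed mouse will level off.

Run the littermates together and monitor as you normally would, easing the heat if any mouse approaches 40 °C and following your approved removal criteria. Keep the usual saline injections and gradual cooling. Include unheated controls of both genotypes with identical handling and sampling times, since corticosterone responds to both.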